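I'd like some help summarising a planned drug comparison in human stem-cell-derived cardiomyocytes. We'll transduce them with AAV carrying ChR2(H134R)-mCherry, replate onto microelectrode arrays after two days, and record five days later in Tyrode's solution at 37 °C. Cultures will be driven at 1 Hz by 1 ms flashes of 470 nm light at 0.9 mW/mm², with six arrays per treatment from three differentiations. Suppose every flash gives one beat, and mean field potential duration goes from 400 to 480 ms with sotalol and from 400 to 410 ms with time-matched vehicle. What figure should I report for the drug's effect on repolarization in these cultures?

I'll start with what changed. Field potential duration rose by 80 ms with sotalol and by 10 ms with vehicle over the same period, so the part attributable to the drug is 70 ms. Before accepting that, I want to know whether the pacing could have contributed.

ChR2(H134R) stays open briefly after the light goes off, so could its current reach into repolarization? It closes with a time constant of roughly 10 to 20 ms, towards the faster end at 37 °C. After a 1 ms flash, almost all of the conductance is gone within 100 ms, while the repolarization being measured occurs at 400 to 480 ms. The current also reverses near 0 mV and rectifies inwardly, so little flows during the early plateau when the channels are still open. To distort the comparison, it would need to persist many times longer or substantially alter the response to sotalol. Neither is likely with such short flashes, and any small fixed effect is shared by the baseline and vehicle recordings.

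I also wonder about rate, because sotalol can slow spontaneous beating and prolongs repolarization more at slow rates. Here, though, every flash gives one beat at 1 Hz, so cycle length is the same throughout. No rate correction is needed, and at a one-second cycle the Bazett and Fridericia formulas would leave the values unchanged anyway.

I would report a vehicle-corrected prolongation of 70 ms, calculated as (480 − 400) − (410 − 400), which is 17.5% of baseline. I'd describe it as the change in field potential duration during 1 Hz optical pacing at 37 °C, alongside the sotalol concentration, exposure time and a confidence interval from the six arrays per treatment across three differentiations.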